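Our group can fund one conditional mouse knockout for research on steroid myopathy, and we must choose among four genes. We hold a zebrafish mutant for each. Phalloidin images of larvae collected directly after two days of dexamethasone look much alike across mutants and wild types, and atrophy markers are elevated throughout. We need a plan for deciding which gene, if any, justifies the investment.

Gaps in phalloidin-stained muscle arise when fibers actually tear loose before fixation. Quiet larvae probably pull too gently to tear even weakened fibers, so our existing images cannot eliminate any candidate.

We will therefore repeat the treatment and finish with 1 hour of free swimming at 39 °C, withholding anesthetic until it ends. Every line and its wild-type siblings will have drug and vehicle groups, both heated and unheated, with at least 20 larvae each across three experiments. Support for these settings is slim, so we will first check that treated wild types sustain mild damage while vehicle controls are largely spared.

After recording deaths, we will anesthetize, fix, stain, and score blind. Larvae with 0, 1–6, or at least 7 detachments will be compared between genotypes by chi-square or exact test.

We will favor the gene whose loss most consistently increases detachment after drug plus heat, with little effect after heat alone. Lines that swim less will remain unresolved. The choice will rest on susceptibility under heat challenge, whose relevance to mice will still need testing.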